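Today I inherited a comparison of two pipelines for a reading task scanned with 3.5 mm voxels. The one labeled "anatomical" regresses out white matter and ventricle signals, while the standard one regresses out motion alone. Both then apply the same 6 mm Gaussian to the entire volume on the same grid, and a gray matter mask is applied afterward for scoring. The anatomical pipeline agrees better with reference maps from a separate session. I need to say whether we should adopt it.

The usual approach is to compare scores at equal FWHM, and its weakness is that equal widths can conceal unequal averaging. That happens when a kernel is confined to a mask or a graph cut at cortical surfaces, especially with voxels about as thick as cortex. The confined kernel pools fewer voxels and can win by smoothing less. I would then need unsmoothed data and a Gaussian matched on noise reduction before crediting anatomy.

Does anything confine the kernel here? The voxels are coarse and there is a mask, but the mask comes after smoothing and only selects which voxels get scored. Both pipelines use identical weights on an identical grid. The effective number averaged, 1/Σw², is therefore the same, and a white noise calibration of the kernel would just return 6 mm.

So the ordinary comparison stands. I'll calculate within-subject differences in Dice, correlation and absolute error against the separate session, with confidence intervals. If the advantage holds across subjects, I'll recommend the anatomical pipeline and attribute the gain to its nuisance regression.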